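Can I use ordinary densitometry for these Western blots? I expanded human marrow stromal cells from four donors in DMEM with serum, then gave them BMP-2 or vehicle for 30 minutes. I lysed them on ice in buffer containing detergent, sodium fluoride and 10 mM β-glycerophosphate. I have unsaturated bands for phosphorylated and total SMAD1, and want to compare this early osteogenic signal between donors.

**Best answer:** Yes, you can. β-Glycerophosphate complicates donor comparisons when living cultures break it down over days, creating unequal phosphate exposure that shifts osteoblast markers. Labs disagree on how much that matters, so people running such cultures should test their spent medium.

Yours appears only in the lysis buffer, where it serves as a phosphatase inhibitor. The cells never grew in it, so keep your recipe. Subtract background, divide phosphorylated by total SMAD1, and compare each treated sample with its own donor's vehicle control, using independent repeats.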